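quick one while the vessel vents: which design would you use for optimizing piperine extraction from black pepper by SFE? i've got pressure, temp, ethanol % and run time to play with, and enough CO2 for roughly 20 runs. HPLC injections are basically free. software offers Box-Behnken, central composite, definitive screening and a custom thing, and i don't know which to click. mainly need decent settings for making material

Click Box-Behnken with just pressure, temperature and ethanol, which is 15 runs including three center points. Since HPLC is free, get run time by collecting fractions at 15, 30, 60 and 90 minutes in every run.

- Try 200 to 350 bar, 40 to 60 °C and 2 to 10% ethanol, within your system's rating.
- Use one batch of ground pepper, fix the load and flow, and randomize the order.
- Model both piperine yield and purity, since more ethanol also pulls more unwanted material.
- Spend the spare runs on one initial shakedown, two confirmations and any failures.

Choose custom (I-optimal, quadratic model) only if some combinations are off limits. Weaker settings sometimes level off lower and sometimes nearly catch up, so check their cumulative mg/g curves before trading ethanol for time. For production, stop once you have about 90% of the final yield and reload.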